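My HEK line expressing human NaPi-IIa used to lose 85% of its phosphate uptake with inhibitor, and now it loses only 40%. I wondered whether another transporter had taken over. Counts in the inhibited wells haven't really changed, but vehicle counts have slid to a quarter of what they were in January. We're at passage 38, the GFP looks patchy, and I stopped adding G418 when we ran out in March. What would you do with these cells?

I'd retire them and thaw an early vial. They have almost certainly lost or silenced the transgene without selection, which fits the patchy GFP.

Your numbers give no sign of another transporter taking over. If January's uptake was 100 with 15 left after inhibitor, it is now 25 with the same 15 left, which is exactly 40% inhibition. The background is unchanged, while NaPi-IIa activity has fallen from 85 to 10.

Let the new cells recover for a day or two, then restore G418 at your original concentration, typically 400 to 800 µg/mL for selection and 200 to 400 for maintenance. Confirm that inhibition is back near 85%, test for mycoplasma, and freeze ten or more vials. After that, replace the culture every 10 to 15 passages and track inhibitor-sensitive uptake per mg protein, which reveals drift sooner than percent inhibition does.

If you have no early stock, reselect for two weeks, sort the GFP-positive cells and screen a few clones by uptake. G418 alone may not rescue the line, because cells can stay resistant without expressing the transporter. Failing that, transfect afresh.

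Check the controls from your experiments since March, too, and repeat any important measurements made after the signal began to shrink.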